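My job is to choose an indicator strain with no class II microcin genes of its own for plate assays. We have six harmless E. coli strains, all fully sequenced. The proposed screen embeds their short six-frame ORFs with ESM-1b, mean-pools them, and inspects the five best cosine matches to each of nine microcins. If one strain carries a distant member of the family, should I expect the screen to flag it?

We would be selecting on a failure to find something, with all nine searches sharing one scoring rule. Repeated searches protect against an unlucky query. They offer little protection against a blind spot in the rule, because each search inherits it.

Cosine is that shared rule here, and it can bury a real microcin under unrelated ORFs for all the queries at once. One untested explanation is that it throws away informative differences in vector length. So I can't count on a flag. A carrier could look clean, and if it also has the matching immunity gene, our plates could make an active producer look inactive.

I'll sort the ORFs by ascending Manhattan distance, Σ|qᵢ − xᵢ|, leaving the pooled vectors unscaled. Euclidean distance on those same vectors would also be reasonable. Not every lab sees the same advantage, so I'll first put a known carrier's entire genome through the pipeline, with its own microcin removed from the queries. That microcin should come back in the top five.

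I'll also search separately for the peptidase-containing ABC exporter, whose presence would suggest something overlooked. I'll choose a strain that is negative in both searches after the control passes, and give an empty cosine list no weight in the choice.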